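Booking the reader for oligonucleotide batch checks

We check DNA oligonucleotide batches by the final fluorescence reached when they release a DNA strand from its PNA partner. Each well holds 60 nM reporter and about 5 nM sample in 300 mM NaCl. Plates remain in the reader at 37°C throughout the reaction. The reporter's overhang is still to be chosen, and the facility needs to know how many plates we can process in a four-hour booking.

1. Order a ten-base PNA overhang. Unlike all-DNA displacement, this reaction keeps accelerating beyond six bases.
2. Budget with k = 3 × 10⁴ M⁻¹s⁻¹, because even ten bases only approach 10⁵. The familiar 10⁶ would schedule readings far too early.
3. Calculate the time to 90% signal as 2.3/(kR), with R the reporter concentration. Here that is 21 minutes, and 99% takes twice as long.
4. Book four plates provisionally, allowing for handling.
5. Follow a pure standard for at least an hour before committing, since rates vary with sequence.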